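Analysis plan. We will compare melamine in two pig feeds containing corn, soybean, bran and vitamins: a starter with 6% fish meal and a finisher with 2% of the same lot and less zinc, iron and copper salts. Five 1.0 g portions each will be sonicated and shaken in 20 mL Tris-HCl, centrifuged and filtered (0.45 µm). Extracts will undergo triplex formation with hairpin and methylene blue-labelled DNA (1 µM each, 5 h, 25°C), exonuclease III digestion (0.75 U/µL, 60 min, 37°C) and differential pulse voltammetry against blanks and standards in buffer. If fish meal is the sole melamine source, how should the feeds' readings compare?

With one fish meal lot at 6% and 2%, I start with three times as much melamine in the starter. Could extraction lose that ratio? Melamine dissolves at roughly 3 mg per ml, so 20 ml offers ample capacity, and dissolved melamine passes the filter. Some could remain on the solids, but similar feeds should lose similar fractions. Insoluble melamine cyanurate would require substantial cyanuric acid, which nothing here suggests.

Next the extract meets the DNA, enzyme and electrode. The starter's extra metals could inhibit exonuclease III or alter the current, and buffer standards would miss that. However, they must arrive dissolved and available. Extraction dilutes the feed twentyfold before further dilution into the assay. Near neutral pH, iron largely precipitates, while phytate and protein bind much of the zinc and copper, and the insoluble material is removed. Erasing the difference would require a threefold disparity in response between similar extracts, whereas I would expect a modest bias. Spiking each extract would check this.

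I expect the starter to read about three times the finisher, provided both fall within the quantifiable range. That ratio applies to concentrations calculated from the calibration curve, since raw peak currents need not be proportional to melamine.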